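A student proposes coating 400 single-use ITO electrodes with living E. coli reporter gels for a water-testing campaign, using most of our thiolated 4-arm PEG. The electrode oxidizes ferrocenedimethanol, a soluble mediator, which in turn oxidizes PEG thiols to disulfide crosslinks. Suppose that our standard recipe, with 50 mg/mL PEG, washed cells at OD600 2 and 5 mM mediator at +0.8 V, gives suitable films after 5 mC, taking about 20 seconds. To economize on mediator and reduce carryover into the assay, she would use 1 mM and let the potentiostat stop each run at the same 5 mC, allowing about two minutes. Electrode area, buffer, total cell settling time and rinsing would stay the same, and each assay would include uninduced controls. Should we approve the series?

Her logic is appealing, because 5 mC oxidizes about 52 nmol of mediator either way, enough for at most 26 nmol of disulfide. But let's see where those bonds end up. The mediator leaves the electrode, oxidizes a thiol and can return for another round. The PEG it has just linked is still soluble, and it only becomes a film if enough arms join in the same place, at least a third for ideal four-arm molecules.

At 1 mM, those links form roughly five times more slowly, while small PEG clusters keep diffusing out and unreacted PEG keeps diffusing in. Going from 20 seconds to 120 stretches diffusion distances about two and a half times. So the same bonds are spread through more liquid, and whatever falls short of the gel point leaves in the rinse, taking its cells along. The potentiostat could report a perfect run over a nearly bare electrode.

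Could fast thiol oxidation rescue it by keeping the reaction near the surface? That would confine the oxidized mediator, but the PEG would still wander until it gelled. And if the reaction is slow, the mediator spreads too, and poor recycling could make 5 mC take well over two minutes. She might get away with it if the standard recipe gels very early, but we haven't been told it has that margin.

As for the cells, settling time is matched, so their supply to the surface should be similar. Longer oxidant exposure comes with a lower concentration, so I wouldn't make toxicity the objection. Uninduced controls reveal background, but they cannot restore signal from cells that washed away.

Then look at what we'd gain. Rinsing should already remove much of this small, soluble mediator, and we'd be staking most of our PEG and 400 electrodes to save a little of it.

I think weaker or missing films are more likely than not, although I can't locate the threshold from these numbers. So I wouldn't approve the 1 mM series. Let's coat them with the working 5 mM recipe.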